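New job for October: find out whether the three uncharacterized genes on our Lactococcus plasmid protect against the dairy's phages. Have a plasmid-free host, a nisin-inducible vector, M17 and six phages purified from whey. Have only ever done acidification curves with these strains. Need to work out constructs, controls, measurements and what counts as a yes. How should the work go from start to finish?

Compare plaquing and phage multiplication against empty vector, since plaque counts can miss reduced yield.

1. Confirm that all six phages plaque on your host and that nisRK is present for induction.
2. Clone each gene separately and all three together, then sequence. Borrow a known defense gene as a positive control.
3. Grow at 30 degrees in M17 with 0.5% glucose. Induce at OD600 0.3 with 1 ng/mL nisin for an hour, using less if growth suffers.
4. Spot tenfold phage dilutions on overlays containing nisin and 10 mM calcium chloride. Run three independent cultures, with uninduced controls.
5. Test every pair likewise in broth at 0.001 to 0.01 phage per cell. After hundredfold amplification in the control, but before it plateaus, titer supernatants on the plasmid-free host.
6. With normal growth, call a reproducible tenfold plating drop, smaller plaques or lower broth yield a yes. Either assay could be more sensitive here, so a no needs both.
7. Confirm with your acidification curves, with and without phage. Use glucose-supplemented milk plus casein hydrolysate, since plasmid-free hosts grow poorly in milk.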